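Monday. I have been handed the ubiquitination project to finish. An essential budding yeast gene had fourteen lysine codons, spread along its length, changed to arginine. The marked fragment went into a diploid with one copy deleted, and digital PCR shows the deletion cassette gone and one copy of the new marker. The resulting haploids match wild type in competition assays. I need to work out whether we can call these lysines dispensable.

Marker counts say nothing about which codons survived integration. The diploid's intact chromosome could have restored some lysines through recombination or repair, and if the full mutant is lethal, the survivors would be precisely the reverted or rescued ones. So I will sequence the whole gene from genomic DNA of haploids from several independent transformants and check all fourteen positions. Any restored lysine remains untested. If sites keep reverting, I will supply the allele, with its native promoter, on a centromeric plasmid, reverify it in deletion haploids, and compare against wild type on that vector.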